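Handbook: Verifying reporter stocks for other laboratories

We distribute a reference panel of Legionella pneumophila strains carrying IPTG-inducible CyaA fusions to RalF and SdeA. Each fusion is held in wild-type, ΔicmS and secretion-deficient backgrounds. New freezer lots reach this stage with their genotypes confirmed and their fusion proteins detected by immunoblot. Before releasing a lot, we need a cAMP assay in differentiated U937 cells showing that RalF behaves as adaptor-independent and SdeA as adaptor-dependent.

1. **Schedule the harvest for late exponential phase, while density is still climbing.** On entering stationary phase, ΔicmS cells destroy DotL, the secretion system's coupling protein. RalF export then falls too, so a good lot can fail even with perfectly matched motile cultures.
2. Locate that window with hourly DotL blots of wild type and mutant, loading equal cell amounts. Use your own growth curve, because optical densities differ between instruments.
3. Add IPTG in early exponential phase and allow about 2.5 hours. This interval is not a proven optimum, so confirm comparable fusion levels. Start sooner if induction would overrun the window.
4. Collect the cells without waiting for motility, since Dot/Icm is already functional. Wash them, centrifuge equal numbers onto the monolayers, and assay cAMP at one hour.
5. Record (ΔicmS − background) / (wild type − background), using the secretion-deficient strain to remove signal unrelated to export.
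6. Release the lot if RalF is close to one and SdeA is much lower. If both are low, retest younger cultures first, because DotL loss can explain that pattern.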